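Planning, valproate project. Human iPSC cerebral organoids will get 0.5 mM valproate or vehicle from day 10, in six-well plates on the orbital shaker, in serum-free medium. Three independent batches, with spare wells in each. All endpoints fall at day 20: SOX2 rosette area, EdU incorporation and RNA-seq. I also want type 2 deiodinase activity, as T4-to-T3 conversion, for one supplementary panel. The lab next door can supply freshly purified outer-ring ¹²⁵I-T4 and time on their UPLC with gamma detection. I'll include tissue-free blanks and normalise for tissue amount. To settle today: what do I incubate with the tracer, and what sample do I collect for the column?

I could add tracer to living organoids and inject their medium, or break the tissue and assay the enzyme directly. Sampling medium is easier, but labelled T3 only appears there after T4 has entered cells, met the enzyme and had its product exported. Valproate could change transporter expression or organoid architecture, and normalising for tissue amount would correct neither.

Does serum-free medium at least remove the binding problem? Not necessarily, because the usual neural supplements contain albumin, which holds T4, and valproate may compete for that binding. Free iodide in the tracer worries me less, since fresh purification and tissue-free blanks cover it. Nor is destroying tissue an obstacle, because I have spare wells in every batch and can pool organoids from them.

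The harder issue is type 3 deiodinase, which tends to be abundant in immature neural tissue. It turns T4 into reverse T3 and removes newly made T3 as T2. The column can separate those products, but a small T3 peak from living organoids could still mean either little synthesis or rapid destruction. In a sonicate I can supply the cofactor, set the substrate concentration and swamp type 3 with unlabelled T3, which largely spares type 2. That fits a panel labelled as enzyme activity.

So I'll wash and pool spare day-20 organoids by batch and treatment, then sonicate them cold in phosphate buffer with EDTA and sucrose. I'll incubate equal protein at 37°C with tracer, about 1 nM T4, 20 mM DTT and 1 µM unlabelled T3. After stopping with cold methanol and spinning, I'll load the clarified extract of the whole reaction, diluted to suit the column. Conversion will come from the blank-subtracted T3 peak, allowing for half the label leaving as iodide.

I'm confident about the format, less so about how much activity such young tissue contains. One spare pool, sampled at one and three hours, will tell me whether product is measurable and still rising linearly before I use the rest.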